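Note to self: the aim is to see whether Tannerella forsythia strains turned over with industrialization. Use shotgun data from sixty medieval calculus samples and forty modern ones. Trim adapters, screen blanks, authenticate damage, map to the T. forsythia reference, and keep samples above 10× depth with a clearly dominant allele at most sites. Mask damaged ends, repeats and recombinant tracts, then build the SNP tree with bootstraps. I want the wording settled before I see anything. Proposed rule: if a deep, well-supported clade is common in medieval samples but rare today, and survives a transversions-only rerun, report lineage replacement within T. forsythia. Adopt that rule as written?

Suppose the tree comes back with a deep, fully supported clade that is common in medieval mouths and nearly absent today. What else could have drawn it?

Postmortem deamination could pull old samples together, but end masking and the transversions-only rerun deal with that. Thin coverage is addressed by the depth threshold, laboratory contamination by the blanks and damage authentication, and imported divergent segments largely by the recombination mask.

But what establishes that the reads belong to T. forsythia? Calculus contains other Tannerella, potentially including species with no sequenced representative. Offered only one reference, their reads will map wherever they are similar enough. An even mixture should fail the dominant-allele filter, but a sample dominated by a relative could pass comfortably, with good depth across conserved genes and authentic ancient damage. Its differences would include plenty of real transversions, and bootstraps would support the long branch strongly. Every condition in the rule would be met, although the change would be in which species dominated the mouth.

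What if no such clade appears? Mixed-strain samples will have been discarded, and strains could have turned over among shallow branches, so absence would not demonstrate continuity. The rule makes no such claim, however, and needs no repair on that side.

The gap is therefore in the words "within T. forsythia", and it can be closed with the same sequence data. I would not adopt the rule as written, but would add one species-identity condition now. Map competitively against T. forsythia and its known oral relatives, and require the clade's samples to cover most of the T. forsythia core genome evenly, at roughly 95% nucleotide identity or better. Estimate identity with damage discounted, using assembled contigs where possible, because stringent mapping hides divergent reads.

If the clade passes and persists in the rebuilt tree, report lineage replacement within the species. If it prefers a relative or falls clearly outside the species boundary, report a shift among Tannerella species. If identity is borderline, report a divergent lineage of unresolved rank.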